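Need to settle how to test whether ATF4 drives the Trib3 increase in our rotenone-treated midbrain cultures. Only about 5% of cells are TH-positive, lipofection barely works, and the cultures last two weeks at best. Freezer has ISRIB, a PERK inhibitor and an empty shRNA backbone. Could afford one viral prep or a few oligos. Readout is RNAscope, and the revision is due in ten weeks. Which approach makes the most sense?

I'd spend the money on one lentiviral Atf4 shRNA prep and use ISRIB as independent support. The drugs alone only implicate the upstream pathway, whereas knockdown tests ATF4 itself. Lentivirus gets around the lipofection problem, and RNAscope lets me score the rare TH-positive cells individually.

The catch is that I need a matched non-targeting virus. I'll check that the backbone is lentiviral and carries a reporter, then ask whether the budget covers two small unconcentrated batches or the core has a stock control. If neither is possible, I'd switch to self-delivering siRNAs, two against Atf4 and one control, at about 1 µM for 72 hours or more before rotenone.

Weeks one to three go on cloning two or three published hairpins, picking the best in a transfectable line of the same species, and packaging. Meanwhile I can run rotenone with and without 200 nM ISRIB, added an hour beforehand. ISRIB can leave ATF4 high in stressed neurons even while suppressing it in glia. That varies and may not apply with rotenone, so I'll check by staining nuclear ATF4 in TH cells. The PERK inhibitor can stay in the freezer, since mitochondrial stress may signal through HRI or GCN2 and a negative result would say little.

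Week four is a pilot at MOIs of roughly 2, 5 and 10. I'll transduce on day two or three in vitro and give the usual rotenone treatment around day nine, fixing before TH cells start dying. That leaves time for three staggered, independent cultures by week nine, each comparing both viruses with and without rotenone.

I'll probe Th, Trib3 and Atf4 together to confirm knockdown in the cells that matter, aiming for at least 70%. Then I'll count Trib3 puncta blind in about 50 TH cells per condition, with culture as the replicate, and record TH cell numbers to catch selective loss.

If knockdown blunts the increase, I can call it ATF4-dependent. A matching ISRIB effect strengthens that, but no effect doesn't count against it if ATF4 protein stayed high. If Trib3 holds up despite good knockdown, I'll soften the claim and raise CHOP or ATF5 as candidates.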